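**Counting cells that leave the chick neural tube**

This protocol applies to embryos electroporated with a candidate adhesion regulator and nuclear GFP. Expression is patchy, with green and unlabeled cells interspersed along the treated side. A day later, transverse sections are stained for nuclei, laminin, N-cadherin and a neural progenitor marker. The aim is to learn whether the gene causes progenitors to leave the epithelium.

1. Electroporate separate embryos with GFP alone, matching stage, axial level and coverage. These provide the baseline. Unlabeled cells beside expressers are exposed to them, and if those cells leave most often, a gene that promotes exit will appear to block it.
2. Score every progenitor on the treated side for GFP and location, because counting only green cells could miss the response.
3. Divide displaced cells by cells scored for all progenitors, for green ones and for unlabeled ones. From each fraction, subtract its counterpart in GFP-only embryos. Differences work even when no control cells leave.
4. Compare junctional staining between the two sets of embryos at equivalent positions and exposures. Normalizing to adjacent cells would bring back the same error.
5. Report the total effect first and the two subsets next, using independent electroporations as replicates, since sections from one embryo are related.
6. Treat a change in unlabeled cells as suggestive, because they may have lost the plasmid and evidence for neighbor-driven exit is limited. Confirmation requires scoring marked, never-electroporated cells combined with test or control tissue.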